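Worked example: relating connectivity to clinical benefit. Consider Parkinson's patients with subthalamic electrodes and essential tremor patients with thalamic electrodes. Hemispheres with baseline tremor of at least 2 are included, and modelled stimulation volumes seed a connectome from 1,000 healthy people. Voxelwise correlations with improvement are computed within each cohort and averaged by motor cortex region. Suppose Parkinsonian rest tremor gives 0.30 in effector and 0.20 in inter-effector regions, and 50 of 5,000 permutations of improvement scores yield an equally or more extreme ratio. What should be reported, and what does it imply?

I get a ratio of 0.30/0.20 = 1.5 and a permutation p of 50/5,000 = 0.01, essentially unchanged by the usual correction to 51/5,001. If the conclusion drawn from this later proved wrong, where would the fault have been hiding?

My first suspect would be anatomy. Subthalamic electrodes might simply connect more strongly to effector regions, whoever improves. But these values are correlations with improvement within one cohort, and uniformly stronger connectivity does not raise a correlation. Shuffling improvement scores also leaves every electrode and connectivity map in place, so the target's fixed connectivity pattern is already represented in the null distribution. Differences between subthalamic and thalamic targets cannot generate this within-cohort result. Variation in placement that tracks benefit could, but that is the relationship being studied.

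What the shuffle cannot check is its own assumption that observations are exchangeable. Two hemispheres from one patient may improve together, and shuffling them independently would make the p value somewhat optimistic. Even if every patient contributed two perfectly redundant hemispheres, the standard error would be understated by only about 1.4-fold. That extreme could make the result borderline, but each side has its own electrode and tremor score, and some patients will contribute only one. I would keep patients together when permuting, while expecting the finding to hold.

I would report that connectivity to effector regions is more strongly associated with Parkinsonian rest tremor improvement than connectivity to inter-effector regions, with mean correlations of 0.30 versus 0.20, a ratio of 1.5 and permutation p ≈ 0.01. This supports a modest preferential link between effector connectivity and benefit that the choice of target alone does not explain. It remains an association based on normative connectivity, and any claim that essential tremor differs needs a direct comparison between cohorts.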